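When does "nothing happened" mean only "not enough"? Bacillus deprived of its usual way of assimilating ammonium may produce no bypass mutants on ordinary minimal agar. A bypass exists, but it needs far more ammonium than a recipe written for the normal pathway provides.

Or take malaria parasites, which can be drugged so that detergent lets out their cytosol. For unknown reasons, a dose that frees the usual marker leaves some other cytosolic proteins behind, apparently housed in organelles. Both recipes were settled on the least demanding case.

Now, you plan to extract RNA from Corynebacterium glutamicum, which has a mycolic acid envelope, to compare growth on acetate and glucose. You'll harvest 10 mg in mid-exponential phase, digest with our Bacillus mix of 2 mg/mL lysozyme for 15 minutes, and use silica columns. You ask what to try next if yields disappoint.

Your dose, like that agar and that drug treatment, was settled on something easy, so a harder target could fall short of responding at all. Poor yields would tempt you to abandon an enzyme that might work well.

The related Rhodococcus and Gordonia, equally waxy in reputation, open reliably with a much heavier digestion. I can only suspect that yours will, so split a culture and compare. Give one pellet your present treatment, and another 100 µL of 40 mg/mL lysozyme for an hour at 37 °C, without detergent. Keep the columns, since TRIzol and steel beads both serve those relatives badly. If I'm right, you should see more RNA, with two sharp ribosomal bands.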